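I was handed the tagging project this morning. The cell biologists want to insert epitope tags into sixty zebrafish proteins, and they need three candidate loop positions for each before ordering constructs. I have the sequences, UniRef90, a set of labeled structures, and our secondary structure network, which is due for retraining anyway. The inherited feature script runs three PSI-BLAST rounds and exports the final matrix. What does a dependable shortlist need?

My loop choices depend on residue-level predictions, so the profiles come first. By round 3, remote family members with different loop boundaries may be muddying the signal, costing perhaps a point or two of overall accuracy. I'll save the matrices built from the first and second rounds' hits, join their raw log-odds to the one-hot sequence, and retrain. The zebrafish proteins will get identical processing. Since experience elsewhere is inconsistent, I'll compare this with the inherited features on validation chains across several seeds, then pick insertion sites using the better model.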